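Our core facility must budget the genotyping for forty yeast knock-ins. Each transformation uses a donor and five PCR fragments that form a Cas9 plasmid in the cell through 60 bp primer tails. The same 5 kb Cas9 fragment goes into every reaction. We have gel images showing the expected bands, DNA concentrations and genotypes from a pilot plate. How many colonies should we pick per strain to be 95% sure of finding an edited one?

If a fraction p of colonies is edited, n independent picks all miss with probability (1 − p)^n. You therefore need n = ln(0.05)/ln(1 − p), rounded up.

Now write p ≈ a × e, where a is the fraction with a complete plasmid and e is their editing rate. Selection does not force a to 1, because the marker and origin can circularize without Cas9. Including Cas9 requires both its overlaps, which a long amplicon may lack. Since 60/5000 is about 1%, gels cannot tell. Your pilot may thus reflect one defective reagent shared by all forty strains.

A short primer needs an existing binding site, whereas a tailed primer rebuilds it. So re-amplify each purified, diluted fragment with 20-nucleotide primers matching its outermost bases, alongside no-template and assembled-plasmid controls. If the plasmid amplifies but a fragment fails, remake that fragment from its original template with another polymerase, even a less accurate one, and retest.

Passing does not guarantee that every molecule is intact, and evidence for the gain is limited. Measure p again at several loci, then calculate n.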